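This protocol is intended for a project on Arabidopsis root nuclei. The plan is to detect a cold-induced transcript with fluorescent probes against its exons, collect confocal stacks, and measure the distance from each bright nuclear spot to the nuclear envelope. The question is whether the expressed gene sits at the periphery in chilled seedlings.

1. Run sequential RNA–DNA FISH on 50–100 root nuclei first, because even a compact RNA spot may lie far from its gene.
2. Include a transcript known to stay at its locus, as a benchmark, and an RNase-treated slide, to confirm that the signal is RNA.
3. Measure each spot's 3D distance to the nearest allele, counting up to 1 µm, for example, as adjoining.
4. If spots are RNase-sensitive and adjoin about as often as the benchmark's, measure envelope distances from the tagged DNA signal. Otherwise, report only RNA positions.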